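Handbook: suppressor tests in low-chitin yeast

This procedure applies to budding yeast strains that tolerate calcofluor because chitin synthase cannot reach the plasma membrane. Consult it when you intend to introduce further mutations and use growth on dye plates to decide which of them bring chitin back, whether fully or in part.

1. Pair YPD with buffered synthetic complete medium, each containing 50 µg/mL calcofluor, because YPD alone can conceal partial recovery.
2. Include dye-free plates, because weak suppressors are only partly inhibited and need a growth reference.
3. Test the parent and a known weak suppressor at two or three doses, because suitable conditions may differ between backgrounds.
4. Avoid relying on YPD at 100 µg/mL, where limited evidence points to inhibition without extra chitin.
5. Measure chitin before any important conclusion, because dye sensitivity does not quantify it.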